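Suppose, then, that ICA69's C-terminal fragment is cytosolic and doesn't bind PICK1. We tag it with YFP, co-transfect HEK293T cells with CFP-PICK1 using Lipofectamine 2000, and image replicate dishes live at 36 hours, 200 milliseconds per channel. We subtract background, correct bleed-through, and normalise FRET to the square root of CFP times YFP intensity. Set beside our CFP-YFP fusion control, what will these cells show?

We start from the distance that energy transfer requires. CFP and YFP have a Förster radius of about 5 nm, and transfer becomes negligible beyond roughly 10 nm. In our fusion control, every donor has an acceptor tethered within range, so we expect strong sensitised emission. With an unbound fragment, a YFP comes that close to CFP-PICK1 only by chance.

We might wonder whether chance is enough, since HEK293T cells express transfected proteins abundantly by 36 hours and both proteins occupy the cytosol. If we take a rough YFP concentration of 10 µM, we have one acceptor per cube about 55 nm on a side, which gives well under 1% transfer. Random proximity in solution becomes appreciable only at hundreds of micromolar to millimolar concentrations. Confinement to a shared membrane could produce such crowding, but our fragment is soluble, and even where PICK1 forms clusters, nothing recruits the fragment into them. Chance encounters will therefore contribute very little.

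We will still see light in the raw FRET channel, because CFP emission spills into it and the donor illumination excites some YFP directly. Our background and bleed-through corrections remove those contributions. Dividing the remainder by the square root of the CFP and YFP product then reduces differences due to expression, leaving small values scattered around the baseline, some perhaps slightly negative from subtraction noise.

In the images, we will see diffuse YFP overlapping the cytosolic CFP-PICK1, with no enrichment at any PICK1 puncta. Across replicate dishes, these cells will show normalised FRET close to zero, about what separate CFP and YFP would give and far below our fusion control.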